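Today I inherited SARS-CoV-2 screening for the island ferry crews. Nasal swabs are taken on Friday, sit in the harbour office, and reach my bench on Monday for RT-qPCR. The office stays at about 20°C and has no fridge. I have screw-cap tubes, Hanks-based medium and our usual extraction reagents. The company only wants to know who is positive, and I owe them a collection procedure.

My first instinct is to send medium and add proteinase K on Monday. But that gives nasal RNases the whole weekend, and I'd be opening infectious tubes to pipette it in. The enzyme needs to be waiting for the swab.

Will it survive in an office cupboard? It should, since it keeps in plain water for a couple of weeks. I'll make 50 mL from 1 mL of 20 mg/mL stock and 49 mL of nuclease-free water, then dispense and date 1 mL portions. The Hanks stays here, as enzyme doesn't reliably protect RNA in it.

Friday to Monday uses my full three-day allowance, so I'll start on arrival. Sealed tubes get 37°C and then 75°C, half an hour apiece, before extraction. I'll handle them as infectious until I've validated inactivation in our heater.

The stability evidence is slight. I'll rehearse the weekend with low-level virus in pooled nasal fluid, because clean virus could hide degradation. A 3.3-cycle delay would mean about tenfold loss. Then I'll confirm with paired patient swabs before reporting anything.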